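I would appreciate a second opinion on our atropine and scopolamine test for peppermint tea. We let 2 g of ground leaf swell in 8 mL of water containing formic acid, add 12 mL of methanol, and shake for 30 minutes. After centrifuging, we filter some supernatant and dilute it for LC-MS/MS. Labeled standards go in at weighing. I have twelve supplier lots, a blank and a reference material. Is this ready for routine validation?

The usual approach is to wet dry leaves, and its flaw appears when these alkaloids then go through a citrate-buffered acetonitrile partition. At about pH 5 they are almost entirely charged, so they probably remain in the water layer that gets discarded, and the peaks fall markedly. With that procedure, I would advise starting with a half-hour shake in acetonitrile only.

Your water and methanol, however, stay together as one liquid. Centrifuging merely removes the leaf solids, and there is no second layer to carry the analytes away. The acid keeps the alkaloids in a form that dissolves well in your solvent, while swelling helps release them from plant tissue.

Go ahead with the water in place. Add the labeled standards, swell the leaf, shake with methanol, then spin, filter and dilute as you describe. Validate in the ordinary way, covering recovery, precision, ion suppression and quantification limits, and confirm that the reference material agrees with its assigned values. Once those meet your criteria, run the twelve lots alongside the blank and a spiked control.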